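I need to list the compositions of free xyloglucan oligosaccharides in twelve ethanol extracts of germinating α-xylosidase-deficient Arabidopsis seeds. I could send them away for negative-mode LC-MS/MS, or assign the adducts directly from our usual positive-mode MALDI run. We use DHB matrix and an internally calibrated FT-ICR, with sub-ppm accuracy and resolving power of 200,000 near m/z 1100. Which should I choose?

I'd be naming molecules by size, which fails if two of them merge into one signal. That is how a cross-reacting protein gets mistaken for the short form of RUFY1 on a blot. These seeds can contain plenty of oxidized sugar, whose sodium adduct passes for the unmodified potassium adduct on routine TOF. There I'd need negative mode, looking for the retained 15.995 Da shift and a 136 Da loss replacing 120.

But the mistake needs overlap. The candidates are 1101.312 and 1101.333, and our peaks will be about 0.006 wide, roughly a quarter of that gap. Each will have its own peak and an accurate mass. Since I only need compositions, sending samples away adds nothing necessary. I'll run our usual MALDI and assign each peak from its exact mass.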